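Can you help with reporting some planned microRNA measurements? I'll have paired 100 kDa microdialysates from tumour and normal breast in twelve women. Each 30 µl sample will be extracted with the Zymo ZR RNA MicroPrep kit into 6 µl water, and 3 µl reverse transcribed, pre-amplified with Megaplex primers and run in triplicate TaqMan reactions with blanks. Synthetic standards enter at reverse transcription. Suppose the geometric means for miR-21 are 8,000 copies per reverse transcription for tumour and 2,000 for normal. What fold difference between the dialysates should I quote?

The arithmetic gives me 8,000 divided by 2,000, or four. With complete pairs, that ratio of geometric means is also the geometric mean of the twelve within-woman ratios. Both sample types have the same starting volume, elution volume and fraction reverse transcribed, so those factors cancel.

I do wonder about tube-to-tube yield, since a 6 µl elution can be uneven and standards added at reverse transcription cannot track extraction. Random losses, though, would widen the uncertainty without favouring tumour. If I allow a fairly generous twofold standard deviation per tube for extraction and pre-amplification together, twelve pairs give a standard error of roughly 1.3-fold on the ratio. That is well short of explaining a fourfold difference. Thousands of copies per reaction also make sampling noise during pre-amplification small, and any assay-specific amplification bias is shared because I am comparing miR-21 with itself.

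Could recovery differ systematically between the two fluids? To erase the result, tumour samples would have to extract or amplify four times as efficiently as normal ones. Both are dilute, cell-free dialysates passed through the same type of membrane and cleaned on the same columns, so I see no reason to expect anything that large. Probe recovery could differ between tissues, but that would affect an inference about interstitial concentrations, whereas your question concerns the collected fluid.

I would quote miR-21 as fourfold higher in tumour dialysate than in paired normal breast dialysate, with a 95% confidence interval calculated from the twelve log ratios. I would give the 8,000 and 2,000 as copies per reverse transcription, each representing 15 µl of dialysate, and state that they are uncorrected for extraction recovery.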